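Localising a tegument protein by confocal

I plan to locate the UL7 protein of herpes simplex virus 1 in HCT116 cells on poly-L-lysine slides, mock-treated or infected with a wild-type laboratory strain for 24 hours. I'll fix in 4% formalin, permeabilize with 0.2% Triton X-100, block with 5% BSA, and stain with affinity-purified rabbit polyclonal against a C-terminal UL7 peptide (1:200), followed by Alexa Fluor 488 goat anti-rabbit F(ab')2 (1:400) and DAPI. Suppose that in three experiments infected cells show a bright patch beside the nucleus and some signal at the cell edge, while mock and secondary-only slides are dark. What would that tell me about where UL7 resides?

Over 24 hours of infection, the cell acquires much more than UL7. It also makes glycoproteins gE and gI, which together form a receptor for the Fc region of IgG. This receptor cycles through the plasma membrane and accumulates in Golgi-derived membranes beside the nucleus, where virions are enveloped. Formalin fixation can leave it able to bind antibody, Triton opens access to the internal pool, and BSA does not occupy its binding site.

The arriving rabbit antibody can therefore be held in two ways, by recognising UL7 or by having its Fc region captured. Rabbit IgG binds this viral receptor well, and affinity purification leaves the Fc intact. The F(ab')2 secondary avoids being captured itself, but detects the primary equally well whichever way it is held.

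To mislead, this binding would need to be bright, confined to infected cells and concentrated in the observed places. All three are likely with an abundant viral receptor late in infection. Mock cells lack the receptor, and secondary-only slides lack the rabbit Fc, so both would be dark even if none of the signal came from UL7. Genuine UL7 could also occupy the assembly region and cell periphery, which makes the plausibility of the pattern little help.

As it stands, the result would not establish where UL7 resides, because Fc capture probably contributes and could explain the whole image. Stain infected cells with non-immune rabbit IgG at the same concentration, and block with excess human IgG before and during the primary incubation, using a secondary cross-adsorbed against human IgG. Alternatively, use a F(ab')2 primary, or tagged UL7 detected with mouse IgG1, which binds the receptor poorly. Signal that survives these changes and disappears with a UL7-deletion virus at comparable infection can be assigned to UL7.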